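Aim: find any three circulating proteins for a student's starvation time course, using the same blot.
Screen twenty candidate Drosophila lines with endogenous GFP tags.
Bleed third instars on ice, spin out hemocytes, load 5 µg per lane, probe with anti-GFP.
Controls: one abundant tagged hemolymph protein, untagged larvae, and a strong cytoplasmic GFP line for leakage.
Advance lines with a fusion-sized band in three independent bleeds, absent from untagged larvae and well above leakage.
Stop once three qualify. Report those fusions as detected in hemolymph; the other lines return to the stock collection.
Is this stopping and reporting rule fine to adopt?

A tagged protein must be made, released into the hemolymph, survive the bleed and transfer to the membrane before it gives a band. A truly circulating protein could be lost at several points. The tag might hinder secretion or be cleaved off, the protein might pellet with clot or hemocytes, or its abundance might be too low for a 5 µg lane. Each loss would matter if a blank lane were reported as evidence that the protein does not circulate. Here the line merely returns to the collection with no claim attached, and a fusion invisible on this blot would be a poor choice for a time course using the same method.

Material arriving by the wrong route is more consequential, because it could advance an unsuitable line. Protein inside intact hemocytes is removed by the spin. Protein spilled from ruptured cells or torn tissue stays in the supernatant, but the strong cytoplasmic GFP line gauges that route, and candidates must stand well above it. Bleeding on ice limits proteolysis and melanisation, while the size requirement prevents free GFP from being counted as an intact fusion.

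On the membrane, an abundant native protein could bind the antibody nonspecifically, but it would also appear in untagged larvae. Failed transfer or detection would show in the positive control. A single dirty collection cannot qualify a line, since the band must recur in three independent bleeds.

The surviving bands then become a count of three. Stopping there favours abundant proteins and lines tested early, which would distort a ranking or an estimate of how many candidates circulate. Neither is sought, and screening the remainder would add no evidence about the three already chosen. The tag could make a fusion behave differently from its native protein, but the report claims only that the fusions were detected in hemolymph, which is exactly what was observed.

The stopping and reporting rule is fine to adopt unchanged.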